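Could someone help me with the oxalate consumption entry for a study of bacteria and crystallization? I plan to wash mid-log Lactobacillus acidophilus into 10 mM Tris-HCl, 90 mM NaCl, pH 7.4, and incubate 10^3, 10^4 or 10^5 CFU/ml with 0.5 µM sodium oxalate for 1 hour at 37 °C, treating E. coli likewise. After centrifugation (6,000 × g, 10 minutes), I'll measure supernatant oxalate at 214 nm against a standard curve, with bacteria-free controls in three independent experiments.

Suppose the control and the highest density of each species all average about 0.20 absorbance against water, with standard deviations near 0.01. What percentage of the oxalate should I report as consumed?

Let's first work out how much of that 0.20 could be oxalate. Its absorption coefficient at 214 nm is roughly of order 1,000 per molar per centimetre. At 0.5 µM in a 1 cm cell, we get about 0.0005 absorbance. Nearly all the reading must therefore be background, such as Tris, chloride and impurities, which a water blank doesn't remove.

Now we set that beside the scatter of 0.01. If the bacteria consumed every molecule, the reading would fall from 0.2000 to about 0.1995, a twentieth of one standard deviation. Even with a coefficient five times larger, we couldn't distinguish complete consumption from none. Subtracting a buffer blank would remove the offset but leave the noise, and any peptides or nucleotides released by the cells could outweigh the oxalate signal.

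Could we argue for zero from the biology instead? Each millilitre holds 0.5 nmol, so 10⁵ cells would need to remove about 5 fmol each in an hour to clear it. That is roughly the pace of active sugar metabolism, and unlikely for oxalate in washed, unadapted cells at pH 7.4, since both species favour oxalate breakdown under acidic conditions. Little consumption is plausible, but these readings supply no evidence for it.

So we can't report any percentage, including 0%. The entry should read: "Oxalate consumption could not be determined because 0.5 µM oxalate was below the detection limit of absorbance at 214 nm in this buffer." To obtain a number, we could use radiolabelled oxalate, or isotope-dilution LC-MS or ion chromatography–MS validated well below 0.5 µM in this salt background. Before adding bacteria, we should confirm that the method clearly separates buffer alone from buffer containing 0.5 µM oxalate.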